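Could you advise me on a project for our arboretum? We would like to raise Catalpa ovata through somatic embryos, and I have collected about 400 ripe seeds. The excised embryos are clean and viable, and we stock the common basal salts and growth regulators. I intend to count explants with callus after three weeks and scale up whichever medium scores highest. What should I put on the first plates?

The natural first choice is 2,4-D with little cytokinin, which suits many species. However, mature embryos of the related Catalpa bungei tend to respond with brown, dying callus, which your count would reward.

Alongside that medium, try MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid. Count green, yellow and brown callus separately. Save compact green pieces, since in C. bungei these can turn embryogenic after passing through cytokinin-rich DKW and back to MS. This may not carry over to your species, so scale up only after seeing embryos.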